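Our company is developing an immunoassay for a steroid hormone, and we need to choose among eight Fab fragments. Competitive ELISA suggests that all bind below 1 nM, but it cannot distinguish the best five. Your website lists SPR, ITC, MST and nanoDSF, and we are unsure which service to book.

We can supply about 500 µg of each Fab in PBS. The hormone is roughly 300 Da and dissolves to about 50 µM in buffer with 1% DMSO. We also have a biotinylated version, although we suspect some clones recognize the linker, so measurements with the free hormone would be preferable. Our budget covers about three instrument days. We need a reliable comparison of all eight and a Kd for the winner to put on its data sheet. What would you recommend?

Book SPR, with the Fabs immobilized and the free hormone injected over them. This avoids the linker and gives off-rates, which often separate clones that tie in ELISA. Your affinities are too tight for direct ITC and difficult for MST, while nanoDSF shifts cannot reliably rank different Fabs.

I would use the three days as follows:

- On day one, establish conditions with two or three Fabs. Amine-couple about 2,000 to 3,000 RU of each, giving at most 12 to 18 RU of hormone signal, and keep a reference surface. Allow 50 µg per Fab, exchanged or well diluted into acetate at pH 4.5 to 5.
- On day two, measure the rest. Use single-cycle kinetics to avoid regeneration, with five concentrations from about 0.3 to 30 nM, a flow of 50 to 100 µL/min and 30 to 60 minutes of dissociation. Include buffer blanks and match DMSO throughout. At these concentrations, 0.1% should be ample.
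- On day three, replicate the best two on fresh surfaces at two densities. Slower dissociation on the denser surface indicates rebinding, so favor the lowest usable density.

When booking, confirm that the instrument can handle a 300 Da analyte and has enough channels for this schedule, allowing for several chips and overnight runs.

If less than about 5% of the signal decays, report the off-rate as a limit and obtain the Kd by solution equilibrium titration. Incubate Fab, near or below its expected Kd, with a free hormone series for one to two days, then measure unoccupied Fab by KinExA or a sensitive ELISA with brief capture. Your biotinylated hormone is suitable here because it only reports free Fab.

Before naming the winner, test the finalists against related steroids and your intended conjugate, since cross-reactivity or strong linker recognition can outweigh a twofold affinity advantage. Quote the Kd with its uncertainty, method, buffer and temperature.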